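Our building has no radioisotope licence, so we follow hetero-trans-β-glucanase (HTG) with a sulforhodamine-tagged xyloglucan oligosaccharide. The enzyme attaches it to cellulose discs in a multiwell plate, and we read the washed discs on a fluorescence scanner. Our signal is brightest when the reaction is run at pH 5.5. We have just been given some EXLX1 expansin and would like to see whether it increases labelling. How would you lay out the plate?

Give the plate four pH blocks, at 4.5, 5.5, 6.0 and 6.8, each with its own wells with and without expansin. Your brightest condition may be the worst place to see an effect. EXLX1 can add almost nothing at HTG's optimum, although it helps clearly near 4.5 and moderately at 6–6.8. That behaviour belongs to the reaction, so changing the detector does not remove it.

1. Prepare succinate buffers and measure the pH of larger mock reactions that include both protein storage buffers.
2. Assign at least three wells to each condition, for both plain discs and discs pretreated with 6 M NaOH and rinsed. The latter are much better HTG substrates.
3. Sample a pilot plate for up to 24 hours at 22°C. Pick an enzyme dose and time that keep every block linear and within the scanner's range.
4. Wet the discs with about 0.02 µg expansin per mg of cellulose, or matched buffer. Add HTG and acceptor, with bovine serum albumin (BSA) at a final 0.33 mg/mL. Seal and incubate in the dark.
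5. Stop with formic acid and wash until inactivated-enzyme blanks are low and steady. Check that your tag tolerates hot alkali before using such a wash.
6. Bring all discs into one reading buffer, so that reaction pH cannot affect the optics, and scan them.
7. Subtract each block's blank. Report the rate with expansin both minus and divided by the rate without it, because dim controls exaggerate ratios.
8. In a responsive block, check that doubling the expansin increases the gain and that expansin alone labels nothing. The gain should persist in excess BSA and disappear in a separate assay with soluble xyloglucan as donor.

Support for this pattern is limited to unpurified proteins in vitro, so keep all four blocks instead of moving everything to 4.5.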